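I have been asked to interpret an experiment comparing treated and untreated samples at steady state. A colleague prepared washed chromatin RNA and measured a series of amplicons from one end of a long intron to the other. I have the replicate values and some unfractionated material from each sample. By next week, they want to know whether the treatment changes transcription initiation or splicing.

I cannot equate flat ratios with initiation. Slowly degraded lariats left on chromatin could mask faster splicing by adding 3' signal, though probably not in long mammalian introns.

I will tile total RNA too, checking the calibrated control first. If it falls 5' to 3', degradation beats elongation, so I should read a rising treated/control total RNA ratio as slower splicing.

Then I will fit both profiles as initiation × (remaining transcription time + processing time + f × position/degradation speed), with f fixed at 1 for total RNA and estimated for chromatin.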